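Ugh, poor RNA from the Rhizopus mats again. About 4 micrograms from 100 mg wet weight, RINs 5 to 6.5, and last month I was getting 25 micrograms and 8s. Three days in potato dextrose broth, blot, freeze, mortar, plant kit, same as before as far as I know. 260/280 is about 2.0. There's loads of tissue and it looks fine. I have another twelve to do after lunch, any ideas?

My best bet is that the mats are too old. Rhizopus can exhaust potato dextrose broth well before three days, leaving plenty of healthy looking wall but little cytoplasm and partly degraded RNA. A heavier inoculum or warmer incubator could explain the change since last month. Next I'd suspect overloading or thawing during grinding, then the lysis buffer.

Before committing all twelve, run young margin and old center from one mat side by side, plus frozen tissue from last month if you have any. A better margin points to age, while failure of last month's tissue points to handling or reagents. Use only 30 to 50 mg, blot hard, grind to flour under liquid nitrogen, and vortex the still frozen powder into buffer with fresh mercaptoethanol, usually 10 microliters per mL. Check that the wash buffer had its ethanol added, too.

If the smaller preps recover, carry on that way. Otherwise, hold the rest at minus 80 and try one with TRIzol, or CTAB and lithium chloride if the lysate is slimy. Neither will repair RNA that degraded in the culture.

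I'd also inoculate backups today at about 100,000 spores per mL and harvest at 18 to 24 hours, provided your experiment allows it. Keep age and sampled region consistent across any samples you compare.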